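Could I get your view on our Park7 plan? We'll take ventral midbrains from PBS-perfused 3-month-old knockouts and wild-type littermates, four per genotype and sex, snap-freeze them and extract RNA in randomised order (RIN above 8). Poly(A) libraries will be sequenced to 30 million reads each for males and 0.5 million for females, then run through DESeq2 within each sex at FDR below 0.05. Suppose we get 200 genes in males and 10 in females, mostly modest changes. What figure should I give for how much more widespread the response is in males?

A DESeq2 gene count reflects both the biological response and the power to detect it. Here, males receive sixty times as many reads as females. A gene with 300 counts per male library would have about 5 per female library, raising its Poisson counting noise from roughly 6% to 45%. With four animals per genotype, a 30% change could be detectable in males but would be essentially invisible in females. Many genes would also be filtered out for low counts. Normalisation corrects the scale but cannot restore the missing information.

If the response were identical in both sexes, the expected result would still be many male hits and a handful of female hits, mainly abundant or strongly changed transcripts. Depth alone could therefore produce 200 versus 10.

Estrous or technical variation could also hide female changes, but it would have to be very large to rival this counting noise. Females are not generally much more variable than males, and randomised extraction of good RNA limits handling effects, so this is probably minor.

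No figure for a more widespread male response can be given, and the apparent twentyfold difference should not be reported as biology. Sequence the female libraries to about 30 million reads, then fit both sexes together with a genotype-by-sex interaction and compare effect sizes with confidence intervals. Meanwhile, downsampling the males to 0.5 million reads would show how much of the gap depth explains. Most of the 200 hits will probably disappear.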